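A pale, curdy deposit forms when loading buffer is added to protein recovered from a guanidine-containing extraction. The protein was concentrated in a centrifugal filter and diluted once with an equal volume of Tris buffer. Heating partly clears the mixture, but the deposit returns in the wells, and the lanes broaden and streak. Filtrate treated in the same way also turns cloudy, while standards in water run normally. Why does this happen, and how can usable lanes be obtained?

The deposit is almost certainly guanidinium dodecyl sulfate, formed when guanidine meets SDS. A centrifugal filter concentrates protein without lowering the guanidine concentration, and one equal dilution only halves it. The cloudy filtrate confirms a buffer problem, and heating only dissolves the precipitate temporarily.

Enough protein can still enter a Laemmli gel. Match all samples and standards at about 3 M guanidine so lanes run alike, add a quarter volume of 5× loading buffer, boil and load promptly. Run at 80 V until the deposit forms and the dye enters the stack. Power off, flush the wells, replace the running buffer and finish normally. Recovery is uncertain, so check standards with and without guanidine in well-separated lanes.

If lanes stay poor, remove the guanidine:

- Add nine volumes of cold ethanol, hold at −20 °C for an hour, spin, and wash with 90% ethanol. Dry briefly and dissolve in 1× loading buffer.
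- To keep the protein in solution, do three tenfold dilution and concentration cycles in the filter. Use buffered 8 M urea if it aggregates in Tris, and don't boil afterward.

After cleanup, a small portion should stay clear with loading buffer at room temperature.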